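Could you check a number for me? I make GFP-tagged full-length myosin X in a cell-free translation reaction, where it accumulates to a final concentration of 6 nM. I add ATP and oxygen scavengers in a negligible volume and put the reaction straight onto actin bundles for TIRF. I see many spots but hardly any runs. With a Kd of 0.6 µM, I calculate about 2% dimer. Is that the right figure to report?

Yes. An equilibrium estimate can be too low when motor has just been diluted from a stock well above its Kd, because existing dimers may survive into the chamber. Your protein never exceeded 6 nM, so there is no such excess to carry over, and faster loading will not help.

Use the ordinary calculation, M = (Kd/4)(√(1 + 8C/Kd) − 1). With C = 6 nM, free monomer is about 5.9 nM, leaving roughly 2% of chains in dimers. Report that estimate, noting that it assumes the same Kd in your reaction mixture. Scarce runs are consistent with it.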